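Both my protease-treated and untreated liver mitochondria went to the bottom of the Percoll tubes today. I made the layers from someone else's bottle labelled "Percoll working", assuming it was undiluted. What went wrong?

Most likely "Percoll working" was already diluted, so your layers were too light to hold the mitochondria. Since the untreated sample sank too, the protease is unlikely to be responsible. The label could mean 90% isotonic stock, which would shift things only modestly, or a finished solution of perhaps 30%.

Ask the owner, or weigh 1 ml against water using the same pipette. Neat Percoll weighs about 1.13 g, 90% Percoll in 0.25 M sucrose about 1.15 g, and 30% in sucrose about 1.07 g.

If the bottle is concentrated, check your recipe and spin. Liver mitochondria normally run near the bottom of 30% Percoll, so a brown band just above a glassy pellet can be the correct result. Steps can also be lost through mixing during pouring or an excessive spin, so look for sharp interfaces and check that you set g rather than rpm.

Next time, mix nine parts fresh Percoll with one part 2.5 M sucrose, then dilute with isolation buffer to make 18%, 30% and 60% steps of that stock. Start with about 30,000 g for 20 minutes at 4 °C with the brake off, and expect mitochondria at the 30/60 interface. Try one tube of untreated material first.

If today's samples are still cold, dilute them tenfold, pellet at 10,000 g for 10 minutes and use them for that test. Make a fresh prep for respiration or protease protection conclusions.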